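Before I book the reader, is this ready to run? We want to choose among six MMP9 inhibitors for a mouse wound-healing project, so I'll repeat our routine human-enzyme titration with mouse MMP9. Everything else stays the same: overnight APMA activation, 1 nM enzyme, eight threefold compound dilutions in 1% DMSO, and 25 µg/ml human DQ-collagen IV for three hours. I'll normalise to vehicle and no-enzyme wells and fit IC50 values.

The line I paused at was "everything else stays the same". Your assay was validated for one enzyme with one substrate, and bringing in another species' enzyme creates a new pair that inherits none of that validation. If the newcomer doesn't cut the substrate, there is no reaction for a compound to slow.

That is the likely outcome here. Human MMP9 digests this collagen well at 1 nM, but active mouse MMP9 reportedly produces no detectable digestion. The observation has little documentation and no explanation yet. If it holds for your reagents, vehicle wells will match the blanks. Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)], so your denominator would be almost zero, and you might choose a compound for the animals on noise.

So it isn't ready, because mouse MMP9 can't simply replace human MMP9 on human DQ-collagen IV. Switch to 25 µg/ml DQ-gelatin, read for 30 minutes, starting at 1 nM mouse enzyme. Run a short enzyme dilution series without compounds first, and proceed only where the signal clearly exceeds the blank and the rate is proportional to concentration. If you want to compare potency across species, repeat the human titrations on gelatin too, starting at 0.25 nM enzyme, so that both sets of curves come from the same substrate.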